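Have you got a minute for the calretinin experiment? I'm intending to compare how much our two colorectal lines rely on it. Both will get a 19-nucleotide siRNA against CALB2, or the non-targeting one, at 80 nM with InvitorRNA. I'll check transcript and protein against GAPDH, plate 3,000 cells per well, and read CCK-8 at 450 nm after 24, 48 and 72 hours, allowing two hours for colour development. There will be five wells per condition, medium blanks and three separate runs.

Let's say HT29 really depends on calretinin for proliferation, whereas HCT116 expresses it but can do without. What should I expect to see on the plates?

I start from what makes the colour: cellular dehydrogenases supply the reducing power that turns WST-8 into formazan, so absorbance reflects viable cell number times activity per cell. Could losing a calcium-binding protein lower that activity without slowing division? It could, but it would need a sizeable effect confined to HT29 to mimic dependence, and I see no particular reason to expect that. Without dependence, I'd expect overlapping curves or a fairly constant proportional offset, whereas slower proliferation gives a widening gap.

I also wonder about one siRNA at 80 nM. The non-targeting control covers general transfection stress but not sequence-specific effects. Those would have to slow HCT116 substantially to erase the contrast, which is possible but not the likeliest outcome. A second sequence or rescue would secure the attribution.

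Could saturation hide a difference? From 3,000 cells, I'd roughly estimate a few tens of thousands by 72 hours. HCT116 might approach the top of the linear range with two hours of development, but the earlier readings should remain informative.

So, with protein knockdown confirmed in both lines, I expect HT29 knockdown wells to look similar to their controls at 24 hours, then paler orange with lower blank-corrected absorbance at 48 hours, and most clearly different at 72. Their signal will probably still rise, only more slowly. HCT116 knockdown and control wells should darken together. Comparing each line with its own non-targeting control should show the difference in reliance.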